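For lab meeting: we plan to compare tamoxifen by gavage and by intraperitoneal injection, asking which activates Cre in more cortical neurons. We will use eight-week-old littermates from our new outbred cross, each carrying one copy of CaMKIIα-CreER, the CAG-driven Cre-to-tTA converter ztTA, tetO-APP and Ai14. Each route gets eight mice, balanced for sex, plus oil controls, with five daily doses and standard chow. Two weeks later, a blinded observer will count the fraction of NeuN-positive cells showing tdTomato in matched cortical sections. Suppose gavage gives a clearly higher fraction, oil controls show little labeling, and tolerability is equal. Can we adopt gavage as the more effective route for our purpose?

We start with tamoxifen, which is absorbed, converted to active metabolites in the liver and carried to the cortex. The routes may differ at each step, but those differences are part of what we want to compare. Once CreER removes the Ai14 stop cassette, the label is permanent, and two weeks is enough for tdTomato to accumulate and for most of the drug's action to finish.

In these mice, Cre also switches on tTA, which drives APP because the chow contains no doxycycline. Could the better route kill more recombined neurons and so appear worse? That would require extensive cortical cell loss within about two to three weeks of adult induction, whereas APP pathology generally develops over months and involves little early neuronal death. Although the converter's CAG promoter is broadly active, it still needs Cre, which CaMKIIα largely confines to forebrain neurons. Systemic toxicity is therefore unlikely, consistent with the equal tolerability.

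Could the second floxed locus divert Cre from the reporter? Cre is catalytic, and every mouse has the same targets at the same copy number. Ai14 recombines readily, so we should not equate red cells with APP-expressing cells, but our question is about Cre activation. Reporter saturation would tend to hide a difference between routes, and we have a clear one.

At the counting stage, NeuN includes interneurons that the driver mostly misses, which lowers the ceiling equally in both groups. The outbred background adds variation, but sex-balanced littermates give it no evident reason to favor one route. The oil controls rule out substantial leak, while matched sections and blinding cover sampling and scoring.

We see little risk that the advantage is an artifact, so we can adopt gavage as the more effective route for activating Cre in cortical neurons under this regimen.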